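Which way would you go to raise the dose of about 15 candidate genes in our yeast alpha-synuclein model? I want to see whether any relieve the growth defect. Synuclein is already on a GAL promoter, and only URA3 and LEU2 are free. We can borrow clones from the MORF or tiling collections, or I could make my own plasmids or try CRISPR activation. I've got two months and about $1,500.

I'd borrow the MORF clones. They are 2-micron URA3 plasmids with a GAL1 promoter, so galactose induces candidate and synuclein together, and you could have a first answer in three weeks. Their large C-terminal tag can disrupt function, especially in Rabs and tail-anchored proteins, so clone those untagged from the start, along with any missing genes.

Sequence the plasmids, at roughly $15 to $20 each, and transform both the synuclein strain and a control without synuclein, to catch genes that are toxic alone. Grow three transformants each in raffinose medium lacking uracil, spot fivefold dilutions on glucose and galactose, and score after two to four days at 30 °C. Include empty vector and untagged YPT1, an established suppressor.

Use the second month to reclone hits untagged in a CEN vector such as pAG416GAL and retest. If rescue disappears, compare tagged and untagged versions in the same 2-micron vector, since the gene may need the higher dose, or the tag itself may be making the protein suppress. Check synuclein by western blot and test a GAL reporter, because reduced induction is the classic false positive. This should all fit comfortably in your budget.

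Tiling clones are the better fallback when GAL-driven expression is toxic, since they use native promoters and LEU2, but each carries several genes and needs subcloning. If you already clone quickly, making all 15 untagged is also reasonable and gives more trustworthy negatives. I'd skip CRISPR activation, as guide optimization could consume your two months.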